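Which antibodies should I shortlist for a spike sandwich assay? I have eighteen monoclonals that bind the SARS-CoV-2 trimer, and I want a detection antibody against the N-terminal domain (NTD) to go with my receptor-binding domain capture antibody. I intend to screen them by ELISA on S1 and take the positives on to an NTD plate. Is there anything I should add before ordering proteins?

Order enough NTD for all eighteen, because your first screen could discard the antibody you want. It is possible for an antibody to bind isolated NTD as well as it binds the trimer and still fail on S1, even when both fragments come from HEK293 cells. Nobody can give you a frequency, since the observation is limited to one commercial S1 and NTD pairing, but a few extra wells will check your panel.

Run every clone on NTD, S1 and trimer at equal molarity, both directly coated and captured by their tags. Add a control antibody known to bind both fragments. Its signal tells you the proteins are there, though your clone's epitope could still be unavailable.

If capture brings back S1 binding, switch to that format. If a clone binds only NTD and trimer, keep it on the shortlist. Call it your NTD detector once knocking out candidate sites in the trimer and competing it against mapped antibodies on the trimer both support that location.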